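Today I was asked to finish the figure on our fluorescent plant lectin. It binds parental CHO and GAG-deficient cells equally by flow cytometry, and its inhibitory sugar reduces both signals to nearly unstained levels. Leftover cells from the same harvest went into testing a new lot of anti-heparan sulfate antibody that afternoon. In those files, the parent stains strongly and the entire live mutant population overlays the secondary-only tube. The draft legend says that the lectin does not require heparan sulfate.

My first question is whether the mutant was really deficient when it met the lectin. If cells making heparan sulfate had spread through the flask, as they can even in a young culture, I would be comparing two largely positive populations. They would then bind equally whether or not the lectin needed heparan sulfate.

The antibody files answer that. They are single-cell measurements from the very same harvest, and the mutant has no positive subpopulation. The bright parent shows that the antibody worked. Mixing cannot explain this result, so I have no cloning or repeat experiment to do.

Could both lectin signals simply be background? The inhibitory sugar removes nearly all of each, so I am looking at real binding.

I will finish the figure in the ordinary way, gating live single cells, subtracting each line's unstained median and plotting the corrected values side by side. The antibody histograms can go in a supporting panel. The legend is right, and I will just add the binding conditions to which it applies.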